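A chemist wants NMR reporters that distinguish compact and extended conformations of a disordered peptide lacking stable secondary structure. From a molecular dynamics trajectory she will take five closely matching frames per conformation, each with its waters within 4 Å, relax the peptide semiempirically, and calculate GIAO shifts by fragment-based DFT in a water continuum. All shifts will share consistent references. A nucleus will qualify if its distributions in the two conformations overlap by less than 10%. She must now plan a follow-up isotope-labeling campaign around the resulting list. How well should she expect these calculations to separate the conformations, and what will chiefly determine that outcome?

The overlap depends on the shift difference between conformations relative to the scatter within each. Backbone torsions can move carbon shifts by several ppm, but the large, consistent differences come with helix or strand formation. A disordered peptide can become compact through changes at a few residues, leaving most nuclei in similar local surroundings and still exposed to water. I would expect small differences for most sites.

Closely matching frames might seem to guarantee little scatter, but they match only in the peptide. Each carries a different frozen arrangement of waters. Making or breaking a hydrogen bond can move an amide proton by a ppm or more and a nitrogen by several, with carbonyl carbons also responding. Aliphatic carbons are less affected, though their conformational differences may be small too. Relaxing the peptide removes some bond length noise, but it also adapts the structure to that particular water shell, and the continuum does not average over the explicit waters. Consistent referencing removes common offsets, and systematic DFT errors should largely cancel, but neither reduces this scatter.

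In the NMR tube, those water arrangements average out within picoseconds to nanoseconds. A real reporter could therefore fail her test because of a width the experiment never sees. Conversely, five values define a distribution so poorly that, across many nuclei, a few may pass through lucky hydration alone.

I would expect poor separation for most nuclei and a short, unstable list, governed chiefly by the sampled water configurations rather than by compactness. I am fairly confident of that, although findings on this water effect differ between labs, and sites with a large torsion change or persistent ring contact may be exceptions. Before ordering labels, she should average each conformation over many independent water arrangements until the mean shifts converge, then choose nuclei whose mean differences are measurable and recur in fresh frames.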